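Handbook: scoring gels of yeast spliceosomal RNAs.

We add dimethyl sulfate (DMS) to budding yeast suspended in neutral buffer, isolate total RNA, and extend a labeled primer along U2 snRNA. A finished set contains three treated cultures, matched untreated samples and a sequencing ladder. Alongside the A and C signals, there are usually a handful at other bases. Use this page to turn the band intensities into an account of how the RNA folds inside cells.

1. Keep every reproducible U stop above background in the reported profile as a candidate pseudouridine. This modified base appears more DMS-reactive than uridine, and routine masking would hide it. Display G stops too.
2. Restrain folding with A and C alone, because a U band may reflect modification.
3. Check candidates with CMCT, since support for the link is limited and mixed. Treat about 30 micrograms of RNA that never saw DMS with 0.17 M CMCT in denaturing urea-bicine-EDTA, near pH 9, for 10 minutes at 37 °C. Denaturation exposes buried bases.
4. Precipitate, then hold for four hours at 37 °C in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4. This clears G and U adducts while sparing those on pseudouridine.
5. Extend the primer alongside a no-CMCT sample to reveal strong natural stops, which cannot be scored. Widespread G and U bands suggest incomplete reversal.
6. Call double positives probable accessible pseudouridines. Consider unusual surroundings for DMS-only sites, where modification now looks less likely.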